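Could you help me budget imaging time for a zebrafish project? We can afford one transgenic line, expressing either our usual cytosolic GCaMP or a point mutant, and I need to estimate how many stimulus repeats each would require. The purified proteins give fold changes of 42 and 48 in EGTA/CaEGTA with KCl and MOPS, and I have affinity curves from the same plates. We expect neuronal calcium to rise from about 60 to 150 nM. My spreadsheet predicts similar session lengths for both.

Remeasure both proteins with about 1 mM free Mg²⁺ before calculating any session lengths. Neurons contain magnesium and your buffers do not. It can increase calcium-free fluorescence severalfold while saturated fluorescence stays put, and one mutation can strongly alter that increase. Your two sensors could therefore differ far more in fish than the spreadsheet implies, and either could be ahead.

1. At matched protein concentration and cytosolic pH, read each sensor with zero and saturating calcium, both with and without magnesium. Account for chelation when setting free ion levels.

2. Take R = Fsaturated/Fcalcium-free from the magnesium wells. Divide the baseline with magnesium by the baseline without it to see each protein's sensitivity. Check the ranking at 0.5 and 2 mM as well.

3. Refit Kd and the Hill coefficient n in magnesium, which can weaken apparent calcium affinity. Measure kinetics there too if your events are brief.

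4. Evaluate θ = cⁿ/(Kdⁿ + cⁿ) at c = 60 and 150 nM. The expected equilibrium response is ΔF/F₀ = (R − 1)(θpeak − θrest)/[1 + (R − 1)θrest].

5. Include brightness, since a larger range may come with fewer photons. Resting fluorescence is Fsaturated × [1 + (R − 1)θrest]/R. For small signals limited by photon noise, the repeats needed scale roughly as 1/[N(ΔF/F₀)²], where N is the baseline photon count. At equal N, a twofold error in response becomes a fourfold error in repeats.

6. Express both transiently in the intended neurons before making the line. Compare your stimulus and, where practical, ionomycin, looking for plateaus that might indicate saturation.

Use the calculation for the relative cost of the sensors and the pilot recordings for actual hours. The evidence for this magnesium effect is limited to a few related sensors, and an advantage in one cell type may shrink in another.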